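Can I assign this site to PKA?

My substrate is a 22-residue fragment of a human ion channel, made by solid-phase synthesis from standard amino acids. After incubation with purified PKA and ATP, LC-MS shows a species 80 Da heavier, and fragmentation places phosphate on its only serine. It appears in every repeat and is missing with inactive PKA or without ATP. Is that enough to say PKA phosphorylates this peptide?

Best answer: Yes, it is. The question behind any such assignment is whether the phosphate could have been there before you added the enzyme. That is a real concern for substrates expressed in E. coli, whose kinases can modify serine, threonine and tyrosine. Those substrates need a baseline measured on the same preparation, even after phosphatase treatment.

Your peptide was assembled chemically from unmodified amino acids, so it never met a host cell's kinases. There is no reason to add a phosphatase step or hunt for inherited sites, and the usual interpretation applies.

The mass shift fits one phosphate, the fragments locate it, and your controls show that it requires ATP and active PKA. Report the reaction conditions, show the chromatograms for the reaction and controls, and include the annotated fragment spectrum.

State the conclusion as phosphorylation of that serine in the peptide in vitro. Whether PKA reaches the same residue in the intact channel in cells is a separate question, but you can write up this result now.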